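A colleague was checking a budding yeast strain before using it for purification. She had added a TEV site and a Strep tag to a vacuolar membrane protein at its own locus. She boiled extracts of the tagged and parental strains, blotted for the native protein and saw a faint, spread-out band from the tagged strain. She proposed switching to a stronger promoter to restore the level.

Changing the promoter is premature, because even a short tag can smear a band enough to mimic lost protein. She should prepare fresh extracts without boiling, SDS or cysteine-alkylating inhibitors, then give both strains TEV and mock treatments. Once cutting is complete, she should run all four conditions together with the same antibody. The loading-normalized ratio of tagged to parental signal in the digested lanes estimates abundance. Only a ratio that stays low supports her proposal. With little evidence on how widespread this artifact is, she should also check by immunofluorescence.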